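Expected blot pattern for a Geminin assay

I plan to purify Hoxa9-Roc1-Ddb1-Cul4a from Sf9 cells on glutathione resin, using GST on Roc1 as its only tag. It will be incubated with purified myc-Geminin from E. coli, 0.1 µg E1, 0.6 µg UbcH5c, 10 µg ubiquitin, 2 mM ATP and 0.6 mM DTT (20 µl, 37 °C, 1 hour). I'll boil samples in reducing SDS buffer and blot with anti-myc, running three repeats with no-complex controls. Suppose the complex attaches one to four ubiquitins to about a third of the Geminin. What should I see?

A mobility-shift assay relies on a uniform starting substrate, a detectable tag and linkages that survive sample preparation. Bacterial myc-Geminin suits it well, since it arrives without ubiquitin or other eukaryotic modifications, and isopeptide bonds survive reducing SDS buffer.

Slower bands could instead be aggregates or cross-reacting proteins, particularly as Geminin forms a coiled-coil dimer. However, boiling with SDS and reductant should dissociate it, and any residual dimer would also appear without the complex. Contaminants from the Sf9 preparation would have to bind anti-myc strongly at regular ubiquitin-sized intervals to mimic the result, which is unlikely. A co-purifying kinase would give only small shifts.

The blot should therefore show a dominant unmodified myc-Geminin band at roughly 35 kDa, depending on the tag, with up to four weaker bands above it in steps of about 8–10 kDa, near 43, 52, 60 and 69 kDa. Together these should carry roughly a third of the signal, probably fading upwards, although transfer and exposure will affect the proportions. No-complex lanes should show essentially only the parent band, perhaps with a trace of monoubiquitination from UbcH5c alone. The ladder will not distinguish short chains from single ubiquitins on several lysines.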